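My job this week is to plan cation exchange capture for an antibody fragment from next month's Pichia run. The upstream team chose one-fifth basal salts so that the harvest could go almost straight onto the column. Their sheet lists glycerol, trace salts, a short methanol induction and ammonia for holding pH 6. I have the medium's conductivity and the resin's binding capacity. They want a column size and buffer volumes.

Before sizing anything, I need a harvest that still contains the fragment. Diluting the salts also dilutes the phosphoric acid, so much less ammonia enters during neutralization. That leaves around 70 mM ammonium, and a pH loop will not necessarily sustain it. Such broth can lose its entire product to sudden proteolysis, too quickly for a daily check to help.

I will ask upstream to put 5 g/L ammonium chloride into the starting medium before they adjust the pH. This costs me roughly 12 mS/cm of extra initial conductivity, but I can remove salt, whereas I cannot repair protein.

I will therefore budget for diafiltration or dilution. The approximate dilution factor with water is the measured harvest conductivity divided by the loading target. Resin volume is intact product mass divided by working capacity. That mass should come from a supplemented pilot, with ammonium assays and reducing gel samples every few hours.

Support for the dose is limited to a few related proteins. I will agree to lower it only if a comparison run keeps our fragment intact.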